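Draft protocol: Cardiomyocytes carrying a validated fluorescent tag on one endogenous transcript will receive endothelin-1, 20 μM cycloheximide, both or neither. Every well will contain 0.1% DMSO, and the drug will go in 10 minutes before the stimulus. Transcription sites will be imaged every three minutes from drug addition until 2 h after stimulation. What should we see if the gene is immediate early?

Comments: Solvent effects would be many reviewers' first concern, but DMSO is matched across wells.

A two-hour experiment also raises the possibility of a transient effect passing unnoticed, much as blood progenitors in dog stem cell cultures come and go before a late harvest. With cycloheximide, a transcript inhibited at 1 h can recover by 2 h and be mistaken for immediate early. For that to mislead you, the inhibited period must go unobserved. Your imaging leaves no such gap.

An immediate early gene should switch on just as promptly with the drug, and may stay on longer. Proceed as drafted:

1. Plot the traces for all four conditions.
2. Identify when endothelin-1 first raises the signal.
3. Compare induction from then onwards, allowing for the drug-only trace, and call the gene immediate early if inhibition stays below 20%.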